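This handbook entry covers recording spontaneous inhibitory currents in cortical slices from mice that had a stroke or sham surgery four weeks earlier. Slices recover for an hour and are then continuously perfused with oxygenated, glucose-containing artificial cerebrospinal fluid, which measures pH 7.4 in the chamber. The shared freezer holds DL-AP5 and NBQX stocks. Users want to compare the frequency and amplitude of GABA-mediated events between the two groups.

Most people would start by adding the shared DL-AP5 and NBQX to the bath, and that is correct here. The racemate becomes a concern when cells expressing the acid-sensing channel ASIC1a are studied at roughly pH 6.6–7.2. Its L-isomer then increases channel activity, which calls for pure D-AP5. Despite the animals' stroke history, these slices are recorded at a steady pH 7.4, where this action is negligible.

1. Add 100 µM DL-AP5 and 10 µM NBQX. This supplies about 50 µM of the active D-isomer to block NMDA receptors, while NBQX blocks AMPA receptors.
2. Maintain gassing and flow as usual, because they keep oxygen and pH stable.
3. Allow ten minutes for wash-in, so that the drugs reach cells within the slice.
4. Record for five minutes while monitoring series resistance, since drift distorts amplitudes and event detection.
5. Finish with 10 µM gabazine, because loss of the events confirms that GABA-A receptors carried them.
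6. Compare groups with cells nested within animals, since surgery was assigned to each mouse.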